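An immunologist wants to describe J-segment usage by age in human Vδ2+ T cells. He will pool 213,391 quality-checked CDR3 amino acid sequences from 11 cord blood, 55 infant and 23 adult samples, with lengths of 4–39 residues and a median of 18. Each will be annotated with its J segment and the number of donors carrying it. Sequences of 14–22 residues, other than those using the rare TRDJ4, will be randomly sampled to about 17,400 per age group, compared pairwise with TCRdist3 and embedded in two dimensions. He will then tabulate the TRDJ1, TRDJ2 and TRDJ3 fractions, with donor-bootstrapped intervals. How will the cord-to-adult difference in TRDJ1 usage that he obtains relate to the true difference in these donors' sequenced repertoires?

Let's follow one CDR3 through the pipeline. Its J segment was fixed at recombination, and it is now a string in a file, so waiting changes nothing. What matters is whether its J affects its chance of reaching the final table.

First it meets the length gate, which does notice J indirectly. TRDJ3 contributes more residues than TRDJ1, and cord junctions tend to have fewer insertions. But 14–22 spans four residues either side of the median, so we should keep the large majority. If we lose roughly a tenth, and those differ in TRDJ1 usage by 20 percentage points, that group shifts about two points. Erasing an age difference of tens of points would take much heavier, strongly J-selective losses. Dropping rare TRDJ4 barely moves the denominator.

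Next it enters the lottery. Keeping only a quarter sounds drastic, but within an age group our sequence has the same odds whatever its J, and whether it is public or private. Its donor count is already attached. With 17,400 per group, we add roughly half a point of standard error to the difference. The embedding then leaves its label untouched.

We should therefore recover the true difference closely, probably within a few percentage points, with TRDJ1 substantially higher in adults and cord blood richer in TRDJ2 and TRDJ3.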